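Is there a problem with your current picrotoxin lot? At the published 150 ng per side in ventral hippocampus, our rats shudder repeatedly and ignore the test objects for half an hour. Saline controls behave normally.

I can't check a supplier's lot, but this sounds like seizure activity with wet dog shakes, which correctly made picrotoxin can cause. Though called subconvulsive, 150 ng in ventral hippocampus can set most rats shaking and reduce exploration. Pause dosing and involve your vet.

1. Most likely, 150 ng is too much for your rats, and even 100 ng may be. Tolerance varies between labs, so pilot 50 to 75 ng in 0.5 µl per side over at least a minute. Watch for shakes and twitching for at least 30 minutes, and compare exploration with saline.
2. The solution may be too strong. Recheck the arithmetic (150 ng in 0.5 µl is 0.3 mg/ml) and make it fresh, fully dissolved.
3. The drug may be reaching the ventricle or amygdala, so check injector projection and histology.

Suspect the lot if a previous one worked under identical conditions, and ask the supplier for its certificate of analysis and a replacement. Don't interpret the affected sessions as memory data.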